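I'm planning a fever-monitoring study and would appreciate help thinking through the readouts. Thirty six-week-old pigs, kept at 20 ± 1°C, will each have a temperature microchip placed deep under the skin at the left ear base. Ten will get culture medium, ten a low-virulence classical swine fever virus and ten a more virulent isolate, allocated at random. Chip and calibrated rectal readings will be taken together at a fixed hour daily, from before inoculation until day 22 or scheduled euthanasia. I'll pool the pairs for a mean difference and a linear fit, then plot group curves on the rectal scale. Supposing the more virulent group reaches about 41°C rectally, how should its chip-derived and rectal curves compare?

I start with what the chip senses, which is the temperature of the tissue around it. That is set by arriving arterial blood and by heat loss through the skin. Deep at the ear base in a 20°C room, I would expect it to follow core temperature while reading roughly 1°C low, with some variation between pigs according to placement.

My main question is whether that gap stays constant enough for one pooled correction. Vasoconstriction during rising fever, or poor circulation late in disease, could widen it, while huddling could narrow it. To hide a rise from about 39.3°C to 41°C, however, the gap would have to more than double and stay there. The site is well perfused and insulated, and this fever lasts for days, so a shift of a few tenths of a degree seems likelier. Any part that varies steadily with temperature will be largely absorbed by the fit. Moribund pigs could diverge further.

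I also wonder what I would see if there were no fever. Inflammation around a fresh implant, or increasing tissue cover as the pigs grow, could raise readings a little. Neither should mimic a sustained rise approaching 2°C, and both would appear in the medium-only group. Plotting chip-minus-rectal differences by group and day will reveal such drift using the data already planned.

I therefore expect the virulent group's two curves to rise together, with similar onset, peak timing and duration at daily resolution. The raw chip curve should peak at roughly 40°C, and the corrected curve near 41°C, probably within a few tenths of the rectal mean. Regressing rectal values on noisy chip values may flatten the peak slightly. The pooled conversion should serve for group curves, although individual readings will agree less well, so I would keep rectal temperatures for any temperature-based euthanasia decisions.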